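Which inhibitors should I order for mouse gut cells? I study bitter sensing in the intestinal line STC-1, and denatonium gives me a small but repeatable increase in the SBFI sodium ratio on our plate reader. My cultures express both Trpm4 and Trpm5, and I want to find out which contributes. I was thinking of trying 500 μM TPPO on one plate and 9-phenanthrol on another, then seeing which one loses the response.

Order siRNAs first, because those two plates could point you to the wrong channel.

In human HGT-1 gastric cells, 500 μM TPPO is itself about as strong an SBFI stimulus as 3 mM caffeine. Combine them and you get around twice the caffeine response, despite most of that response disappearing on TRPM5 knockdown. Failure to inhibit therefore cannot exclude TRPM5. Nicotine is a poor substitute because it lowers the sodium baseline, and 9-phenanthrol overlaps SBFI spectrally and lingers after washing.

The TPPO evidence covers one line at one high dose, and the mechanism is unproven, so your cells may differ. Step 5 lets you check.

1. Knock down Trpm4 and Trpm5 in separate cultures, beside mock and non-targeting controls. Confirm by qPCR. Losing around half the transcript can be enough.
2. Split each group between vehicle and denatonium. For a small signal, allow six wells per condition and four or more independent runs.
3. Excite at 340 and 380 nm and collect at 500 nm every five minutes. From the 30-minute ratios, calculate response = R(denatonium)/R(vehicle) − 1, then inhibition = 1 − response(knockdown)/response(non-targeting). Consistent inhibition implicates that channel, and both may contribute.
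4. Make sure the rise vanishes without extracellular sodium and is absent with a stimulus that uses another pathway in your cells. Confirm by elemental mass spectrometry if you can, since percent fluorescence is not percent sodium.
5. If you still want a drug, titrate it alone to find a dose that leaves baseline untouched. Run vehicle, denatonium, drug and both, comparing both minus drug with denatonium minus vehicle. If every dose moves baseline, trust the knockdown, as subtraction may not uncover the block. Drug activity that persists in silenced cells hints at another target.

If hormone release is your eventual interest, assay it separately, because it need not fall in proportion to sodium entry.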